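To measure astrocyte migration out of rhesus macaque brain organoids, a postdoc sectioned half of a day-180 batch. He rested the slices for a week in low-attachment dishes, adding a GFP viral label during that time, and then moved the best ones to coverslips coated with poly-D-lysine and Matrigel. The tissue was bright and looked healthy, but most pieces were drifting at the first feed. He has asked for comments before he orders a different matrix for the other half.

The week between cutting and plating is the first suspect, and he should remove it before buying anything. Mature organoid slices kept afloat for several days can look healthy and still fail to adhere. The cut face may heal into a less sticky surface, although that explanation is untested. Matrigel can support fresh slices, including ones from organoids older than his.

For the repeat, he should leave the remaining organoids intact until about five days before he needs outgrowth, choosing the smaller ones. The GFP label should go onto whole organoids 48 hours before sectioning. It will reach cells near the rim and remove his reason for holding slices.

The evening before cutting, he should put 0.1 mg/mL poly-D-lysine on the coverslips. In the morning he should rinse and dry them, apply Matrigel for one hour at 37°C, and rinse with saline. He can then embed the organoids in 3% low-melt agarose and take 200–250 µm sections in ice-cold buffered saline. These get just 1–3 hours in the incubator and must go onto the glass that day. He should transfer them with a wide-bore tip, add medium slowly, and replace it two days later.

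Organoids kept whole this long will probably have necrotic centres, and he should accept that. The dead material tends to drop out during cutting or over the next few days, and a ring with a healthy edge is worth plating.

Success means that slices stay in place at the first feed and that cells and processes emerge within about four days. Both neurons and astrocytes can contribute, so he needs to stain before scoring migration.

This advice rests on limited, qualitative observations. He can check it in macaque tissue by plating any leftover floating slices beside the fresh ones on identical coverslips.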